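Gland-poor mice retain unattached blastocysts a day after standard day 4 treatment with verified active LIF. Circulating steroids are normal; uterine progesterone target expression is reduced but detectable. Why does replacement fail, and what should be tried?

My best bet is that the uterus is not yet primed on day 4. LIF can replace the glandular signal triggered by estrogen, but it cannot make an unprimed uterus receptive. Normal serum steroids with reduced target expression suggest partial tissue resistance, which can slow priming without preventing it, so I would first move LIF to day 5. Confirm the expression result in sections, because gland loss alone lowers some transcripts in whole uterus.

These are the causes I would consider, in order:

1. Receptivity is late. Give 50 µg LIF intraperitoneally at 09:00 on day 5 (plug is day 1), and blue dye on day 6. The lag may differ in your line, so compare Ihh, Hdc, Fst and Ltf in day 4 and 5 mutants with day 4 controls. Inject when the first three have risen and Ltf has fallen.
2. Progesterone responsiveness is too low for waiting to help. If targets never recover, give 2 mg daily subcutaneously in oil from day 2, or use Silastic implants for steadier exposure, together with LIF. Recovery of epithelial Ihh and stromal Hand2, with loss of epithelial Ki67 and Muc1, would show that priming has improved.
3. The luminal epithelium receives too little LIF or cannot respond. Stain for phospho-STAT3 about an hour after injection. If it is weak, try morning and evening doses or intraluminal delivery, and check LIFR and gp130. Poor priming could also blunt this response.
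4. Other gland products are missing, or whatever depleted the glands also damaged the epithelium or stroma. This is likelier after neonatal progestin treatment or a broad developmental deletion, and becomes the leading explanation if priming and STAT3 activation recover without attachment.

The most informative next experiment compares vehicle, day 4 LIF and day 5 LIF in mutants, with normal littermates as positive controls. Score all on day 6, since some mutants may attach late unaided, and flush any negative horns.

If rescue still fails, transfer wild-type blastocysts to exclude an embryo contribution, then consider a model with a more selective gland defect. If it works, check decidualization, matched by time since attachment, and again at midgestation. Weak decidua may improve with longer priming in diapause: ovariectomize on the morning of day 4, give 2 mg progesterone daily from day 5 until collection, and trigger on day 9 with 25 ng estradiol plus 50 µg LIF.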